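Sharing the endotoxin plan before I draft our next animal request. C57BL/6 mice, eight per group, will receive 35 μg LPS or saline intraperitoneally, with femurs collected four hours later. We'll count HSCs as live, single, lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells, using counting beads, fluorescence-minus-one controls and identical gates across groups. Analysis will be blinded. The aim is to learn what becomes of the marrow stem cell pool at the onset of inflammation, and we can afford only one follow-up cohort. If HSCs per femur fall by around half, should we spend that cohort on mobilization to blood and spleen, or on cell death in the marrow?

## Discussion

Before choosing between exit and death, I want to be sure that a halved count would mean missing cells. Beads take care of changes in marrow cellularity, and eight blinded mice per group should reveal a twofold difference. You have also left out Sca-1, whose induction by inflammation would pull progenitors into the gate. Four hours is too short for division to alter the pool much.

It is plenty of time to change the cell surface, though. CD201 is EPCR, which is cleaved by ADAM17, and endotoxin and the cytokines it induces activate that protease quickly. Surface c-Kit can also fall through shedding and internalization. A stem cell could therefore be alive and still in the femur, yet drop out of your gate. Fluorescence-minus-one controls would not reveal this, and identical gates would faithfully record dimmer staining as cell loss.

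How do your two explanations compare? LPS does mobilize stem cells, but half the pool leaving within four hours would surprise me. Some death is possible at this dose, but that much so early also seems less likely than a staining shift. Worse, either follow-up would inherit the problem, since cells that had shed CD201 would be missed in blood, in spleen and in a marrow death assay.

Your first cohort can address this without extra mice. Compare absolute numbers of lineage-negative CD48⁻ CD150⁺ cells using a generous c-Kit gate and no CD201 requirement, and inspect both intensities within that population. It is less pure, but preserved numbers with dimmer CD201 would point toward marker loss.

I consider that the leading explanation for a halving, though not a certain one, so I would not request the cohort for mobilization or death yet. Plan it as a competitive transplant of equal femur fractions of unsorted marrow, which asks whether repopulating activity has fallen at all, independently of these markers.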